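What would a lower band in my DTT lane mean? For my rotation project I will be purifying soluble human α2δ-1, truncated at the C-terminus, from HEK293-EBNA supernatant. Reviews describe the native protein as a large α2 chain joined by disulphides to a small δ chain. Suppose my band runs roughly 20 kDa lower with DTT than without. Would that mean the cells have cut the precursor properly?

No. This construct drops that far on reduction even though it is mostly uncleaved, and the reason is unknown. Blot equally heated samples with and without DTT for δ or a C-terminal tag, using a gel that retains 10–25 kDa products. Then compare reduced and unreduced intact masses by MALDI-TOF. Expect the lower band to keep its C-terminal signal and the mass to stay essentially the same. Call it cleaved only if the signal moves to a small band and the main species loses the corresponding mass.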